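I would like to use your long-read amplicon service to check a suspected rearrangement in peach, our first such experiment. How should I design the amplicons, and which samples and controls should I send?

I would amplify across each predicted new junction and each corresponding intact site in every sample, so that both alleles give a positive result.

- Place primers in unique, variant-free sequence 1 to 2 kb outside each breakpoint's uncertainty interval, aiming for similarly sized products of 3 to 8 kb.
- Include two or three suspected carriers (ideally homozygous, since shorter alleles outcompete longer ones), a related noncarrier and the parents if available. Run a water control on your gel.
- Extract from young leaves using CTAB with PVP to remove polyphenols.
- Run each pair separately with a long-range proofreading polymerase for 25 to 30 cycles.
- If short reads predicted the rearrangement, allow extension time for much longer products. Reads from an insertion can misalign to a repeat elsewhere, mimicking a second breakpoint.

Plan on roughly 500 ng of bead-purified product each, confirming submission requirements before shipping, and include gel images, primer sequences and coordinates. If the breakpoints are uncertain by over 10 kb, whole-genome long reads are a better start.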